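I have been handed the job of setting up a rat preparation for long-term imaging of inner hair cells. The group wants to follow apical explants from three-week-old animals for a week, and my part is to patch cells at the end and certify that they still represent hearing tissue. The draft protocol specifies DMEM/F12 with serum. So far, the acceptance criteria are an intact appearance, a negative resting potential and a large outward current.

I could pass a regressed cell on all three criteria. Post-hearing gerbil cells stay recordable for eight days or more, but in ordinary medium their fast BK current is gone by around day 5. The immature rectifier I_K1 comes back, at roughly 100 pA by day 8, and can hold the resting voltage while slow potassium channels supply plenty of outward current.

The cause should be relevant to rats too, since millimolar calcium closes resting transducer channels and removes their depolarising drive. I will therefore run a second medium at 40 µM free calcium, starting with 2.2 mM HEDTA and measuring what that gives.

My criteria will be retained BK and little I_K1. I will read BK near −25 mV, 0.7–1 ms after leaving −84 mV, and look for activating inward current on steps down from −64 mV, keeping very negative voltages out of the leak fit.

The gerbil evidence is sparse, and I cannot assume rat cells even survive. I will first compare fresh tissue with both media on days 2, 5 and 8.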